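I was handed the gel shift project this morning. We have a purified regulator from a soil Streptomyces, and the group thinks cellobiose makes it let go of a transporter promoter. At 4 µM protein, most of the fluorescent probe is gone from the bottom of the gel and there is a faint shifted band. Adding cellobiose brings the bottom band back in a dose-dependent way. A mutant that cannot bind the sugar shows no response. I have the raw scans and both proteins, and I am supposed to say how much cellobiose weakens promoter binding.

My first thought is to fit the returning bottom band, but where was that DNA before? The faint shift can hardly hold it all. Some could be in precipitate that never entered the gel, and if cellobiose prevents precipitation, I would get this dose response with almost no change in affinity. The mutant cannot settle it, because both explanations need the sugar to bind.

Here is what I need to do.

1. I will titrate the protein against the promoter and an unrelated fragment of similar length. If both vanish without giving sharp bands, I will suspect nonspecific aggregation.

2. I will quantify the scans with the wells included, measuring free probe (F), discrete complex (C), well signal (W) and smear. With equal probe input, each gets divided by the total in the DNA-only lane. Then missing = 1 − F − C − W − smear. Using each lane's own total would conceal any loss.

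3. This is the comparison I care about most: what falls as F rises? Falling C would support release. Steady C, with shrinking well or missing signal, would point to solubilization.

4. I will prepare protein alone and protein plus DNA, each with and without cellobiose, and repeat with the mutant. I will look for haze and pellets, and compare solution signal before and after spinning, since dilute aggregates can be invisible.

5. I will run full thermophoresis titrations on cleared samples with no sugar, saturating cellobiose and a related sugar confirmed not to bind. If the spin removes much material, my concentrations are wrong, and I must lower the protein or adjust salt or detergent.

6. I will calculate Kd with cellobiose divided by Kd without it. I will write "weakens binding" only if the change clearly exceeds replicate uncertainty and the control sugar's effect.

Evidence on how often this artifact occurs is thin, so I should not prejudge it. Even an unchanged Kd would leave room for regulation through other sites or partners in cells.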